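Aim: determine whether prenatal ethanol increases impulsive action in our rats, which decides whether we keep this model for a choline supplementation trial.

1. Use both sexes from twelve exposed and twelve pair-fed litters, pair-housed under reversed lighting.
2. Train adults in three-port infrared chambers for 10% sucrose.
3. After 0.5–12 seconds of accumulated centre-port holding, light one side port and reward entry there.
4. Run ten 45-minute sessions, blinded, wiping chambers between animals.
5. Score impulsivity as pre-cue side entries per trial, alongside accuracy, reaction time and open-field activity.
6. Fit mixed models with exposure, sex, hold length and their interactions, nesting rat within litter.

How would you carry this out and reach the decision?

Consider what a rat can do when it fails to wait. It leaves the centre port, then either enters a side port or returns to the centre. Because your hold time accumulates, returning preserves its progress, and the cue eventually appears. A rat could pull out five times, finish the hold and respond correctly, yet receive the same impulsivity score as one that never moved.

That matters because your score captures only the withdrawals that end in a side entry. Trained rats may learn that an unlit port pays nothing while remaining poor at holding still. If ethanol mainly increases these brief withdrawals, you could discard a useful model on a false negative. Conversely, both groups could withdraw equally often, with exposed rats simply more inclined to visit a side port afterwards. Accuracy and reaction time would not reliably separate these possibilities.

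Other concerns seem less serious. General hyperactivity could inflate entries, but open-field activity gives you a reasonable check. Weak sucrose motivation or motor impairment should show up in slower responses and fewer completed trials. Longer holds offer more opportunity for error, which your hold-length terms address, while pair-feeding and nesting cover maternal intake and litter effects.

I would keep the task and make one change, to the scoring. Log every centre-port exit and re-entry, and make pre-cue withdrawals per trial the primary measure, ignoring beam flicker below a preset duration and classifying each withdrawal as a return or a side entry. Keep the model for the choline trial if exposed rats withdraw more, particularly at long holds, without a motor or activity difference sufficient to explain it. Drop it only if both withdrawals and side entries exclude an increase worth treating. I am confident that the current score can miss failures to wait, though I cannot predict whether your rats will show them.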